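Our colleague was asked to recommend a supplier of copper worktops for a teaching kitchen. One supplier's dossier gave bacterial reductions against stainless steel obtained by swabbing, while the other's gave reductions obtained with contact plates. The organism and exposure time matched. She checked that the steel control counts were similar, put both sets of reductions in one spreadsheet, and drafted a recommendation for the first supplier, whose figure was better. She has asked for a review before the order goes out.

These figures arise when bacteria are left on metal and survivors are either rubbed off into liquid or lifted straight onto gel. On steel, the routes give nearly the same count. On copper, direct contact can give 100–1,000 times more colonies, probably because injured cells recover on gel but cannot withstand swabbing and elution. Identical worktops could therefore appear two or three logs apart. The matching steel controls offer no reassurance, and the ranking is unsupported.

Hold the order and test both products, with matched steel, by both methods. Use separate, equal areas and the same exposure, medium and incubation. Plate the entire swab eluate, and report blanks as below detection.

Calculate mean log10(steel count) − mean log10(copper count) within each method, and rank suppliers only within that method. Also calculate each material's gap, mean log10(contact count) − mean log10(swab count), and subtract steel's gap from each product's. Gaps involving blank swabs are lower bounds.

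Do not simply deduct two logs from the first dossier. Evidence covers few strains and products, and the gap varies enormously.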